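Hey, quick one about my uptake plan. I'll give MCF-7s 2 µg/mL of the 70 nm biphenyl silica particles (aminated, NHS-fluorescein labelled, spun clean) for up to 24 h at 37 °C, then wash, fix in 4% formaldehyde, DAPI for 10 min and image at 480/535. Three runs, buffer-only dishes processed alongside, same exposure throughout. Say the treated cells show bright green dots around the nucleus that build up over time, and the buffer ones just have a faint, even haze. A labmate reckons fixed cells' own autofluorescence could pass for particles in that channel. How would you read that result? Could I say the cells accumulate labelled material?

Formaldehyde-fixed cells do glow a little in the green channel, and some of that can come from granules near the nucleus. But to explain your result, it would have to appear in the buffer dishes too, since they have the same cells, fixation, DAPI and exposure. Those dishes show you what autofluorescence amounts to in your setup, and it's a faint, even haze. Fixation is also the same at every time point, so it gives no reason for bright dots to build up with longer particle incubation.

The pattern is what you'd expect from 70 nm aminated particles, which stick to the membrane, get endocytosed and travel over hours to late endosomes and lysosomes around the nucleus. Each dot is probably a vesicle holding a number of particles.

So yes, with that result across three runs, you can say the cells accumulate labelled material over time in perinuclear puncta. Show the buffer images alongside with identical display settings, and plot background-subtracted fluorescence per cell against time.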